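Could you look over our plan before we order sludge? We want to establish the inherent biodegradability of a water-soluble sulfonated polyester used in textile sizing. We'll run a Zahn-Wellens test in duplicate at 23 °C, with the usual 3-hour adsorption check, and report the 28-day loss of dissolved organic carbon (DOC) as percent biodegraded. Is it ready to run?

You are naming a total after one of its contributors. Whenever a measurement also takes in something else, the named part comes out too large. Calipers on a mouse's cheek grip muscle along with tumor, and can report a sizeable growth where hardly any exists.

Your total is all the carbon leaving solution, whether microbes consume it or surfaces hold it. You could therefore certify a largely persistent polymer.

Passing the 3-hour check only excludes rapid sorption of the starting material. Fragments released later probably stick to sludge or glass. The evidence is thin, but removal of such a polyester can be more than double its biodegradation.

So amend the plan first. Use sealed pressure-sensor bottles with sodium hydroxide CO₂ traps, 100–500 mg/L sludge solids and 2.5–4 mg solids per mg test carbon. Measure oxygen uptake and DOC in those same bottles over 28 days. Subtract blank uptake, divide by the dose's theoretical oxygen demand, and base your claim on that percentage.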